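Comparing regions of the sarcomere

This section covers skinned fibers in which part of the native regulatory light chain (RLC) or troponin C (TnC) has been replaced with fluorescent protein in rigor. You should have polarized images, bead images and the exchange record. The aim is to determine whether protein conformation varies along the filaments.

1. Subtract thin-filament length from half the sarcomere length during exchange. Overlap starts this far from the M-line.
2. Expect more label outside overlap, probably because access is easier. Near 2.6 µm, RLC favors the proximal P-zone and TnC the I-band.
3. Fit intensity with both zonal and uniform densities, convolved with your measured blur. Labs disagree about this bias, so check yours.
4. Read conformation from the intensity-normalized orientation parameter P2, fitted under both density models, because brightness largely reflects where protein entered.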